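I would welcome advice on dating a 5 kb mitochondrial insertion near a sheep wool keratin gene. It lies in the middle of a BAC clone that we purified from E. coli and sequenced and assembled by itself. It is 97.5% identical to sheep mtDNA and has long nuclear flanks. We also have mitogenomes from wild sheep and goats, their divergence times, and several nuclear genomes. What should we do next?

A BAC sequence comes from one cloned piece of chromosome, copied in bacteria. In whole-genome projects, abundant mitochondrial reads can apparently overwrite an insertion and make it seem young. Your clone was sequenced alone, so no sheep organelle reads were available to do that. You can date the sequence as it stands.

Align it with the mitogenomes, discard the control region, and retain blocks longer than 150 bp. Its high identity suits the calculation for recent insertions. Reconstruct the mitogenome of the sheep and goat ancestor, using an outgroup such as cattle, and call that ancestor's age T. List the positions where modern sheep differs from it. If your insertion has the modern base at a fraction f of them, its age is (1 − f) × T.

Then use the nuclear genomes to bracket the event. Species sharing the insertion split after it arrived, while cleanly joined flanks suggest a split before it arrived. Check its position in a mitochondrial tree as well, and publish a range, since these estimates are coarse.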